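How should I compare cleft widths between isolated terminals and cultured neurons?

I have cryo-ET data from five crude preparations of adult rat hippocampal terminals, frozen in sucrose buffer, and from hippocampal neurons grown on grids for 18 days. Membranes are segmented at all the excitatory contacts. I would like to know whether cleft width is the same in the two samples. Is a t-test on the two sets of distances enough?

Crude preparations contain two kinds of junction, and their clefts can differ. Those with a sealed postsynaptic compartment (synaptoneurosomes) sit around 32 nm, close to the intact value of about 31. Those with an open patch (synaptosomes) can sit around 40 nm, about 30% above intact. Your t-test could therefore mostly reflect the blend on your grids: if a fraction f is open, the overall mean is roughly 32 + 8f nm.

Start by returning to the full tomograms with the distances hidden. Follow every postsynaptic membrane beyond the contact. Mark it sealed if it encloses a compartment, open if it has free edges, and uncertain if you cannot tell. Spend most of your effort here, because neither vesicle size nor a handsome postsynaptic density will reveal a widened gap.

Make sure each preparation contributes both kinds. If you need more material, the supernatant from a homogenate spun at 800 g for 10 minutes holds both. This pairing is valuable because your adult tissue and cultures differ in age, medium and imaging conditions, whereas neighbors on a grid do not.

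Then tabulate the categories separately, anticipating larger and less uniform widths in synaptosomes than in cultures. Define width identically everywhere, as center-to-center readings run about 4–5 nm above surface-to-surface ones.

Now calculate open minus sealed in each of your five preparations and look for consistency. Afterward, compare sealed with cultured. Should both isolated categories depart from the cultures, review your buffers, tissue source and segmentation settings. If sealed and cultured agree, use them for native dimensions. The open junctions are still good material for averaging receptors, since they are less crowded.

Be aware that this pattern has not been widely replicated, and its direction is more dependable than its size. It may disappear after purification and return to physiological saline, and it is unexamined at inhibitory synapses.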